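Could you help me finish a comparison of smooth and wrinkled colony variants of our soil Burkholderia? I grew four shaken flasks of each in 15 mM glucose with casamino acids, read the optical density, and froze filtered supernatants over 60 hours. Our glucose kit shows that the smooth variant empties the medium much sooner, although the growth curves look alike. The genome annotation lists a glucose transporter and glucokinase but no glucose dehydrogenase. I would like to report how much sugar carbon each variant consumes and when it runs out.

Thaw those supernatants and measure gluconate before you rank the variants. Burkholderia can oxidize glucose to extracellular gluconate, which keeps all six carbons but does not register in your kit. This can happen even when no glucose dehydrogenase is annotated. Depending on the variant, roughly a third to nine tenths of the supplied glucose may collect as gluconate and be used only later. Different glucose curves with similar growth are a good reason to suspect it.

1. Gather uninoculated medium and samples from early growth through stationary phase. If you have few samples around either variant's glucose depletion, repeat the run with closer sampling there. The gluconate peaks may come at different times and be gone by your last sample.

2. Measure glucose and gluconate in each tube, using separate enzymatic assays or proton NMR with an internal standard. Check for 2-ketogluconate too.

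3. Calculate S = glucose + gluconate + any 2-ketogluconate, in mM. Net sugar carbon consumed is 6 × [S(0) − S(t)] mmol/L. This step matters most. If a tube held 2 mM glucose and 10 mM gluconate, consumption would be 6 × (15 − 12) = 18 mmol/L, whereas your kit alone would suggest 78.

4. Plot each compound and S alongside growth. Use the scatter among your four flasks to decide when S first falls, and call the sugar exhausted only when S approaches zero.

5. Check that the biomass is plausible given the carbon removed, counting the amino acids, which may support early growth. Some consumed carbon will have been respired or secreted.

The range I gave rests on narrow evidence, so measure your own variants instead of applying it as a correction. Concentrations also cannot tell you whether a variant with less gluconate makes it more slowly or takes it up faster. Until the new assays are done, label your curves as glucose disappearance.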